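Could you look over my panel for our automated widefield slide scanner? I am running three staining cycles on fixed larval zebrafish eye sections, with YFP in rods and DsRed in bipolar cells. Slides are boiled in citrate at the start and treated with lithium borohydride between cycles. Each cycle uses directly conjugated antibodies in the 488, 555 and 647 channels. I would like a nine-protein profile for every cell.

Your reporters could masquerade as six of those proteins. Unlike GFP, YFP and DsRed may stay bright after boiling, and they can tolerate borohydride, contaminating 488 in rods and 555 in bipolar cells every cycle.

Keep both channels as cell markers throughout. Run the targets through 647 over additional cycles, checking for carryover, or use non-transgenic siblings.

Because reports conflict, also scan an antibody-free slide before and after your full treatment, using the panel's exposures. Release a channel only when it drops to the level of identically treated non-transgenic tissue.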